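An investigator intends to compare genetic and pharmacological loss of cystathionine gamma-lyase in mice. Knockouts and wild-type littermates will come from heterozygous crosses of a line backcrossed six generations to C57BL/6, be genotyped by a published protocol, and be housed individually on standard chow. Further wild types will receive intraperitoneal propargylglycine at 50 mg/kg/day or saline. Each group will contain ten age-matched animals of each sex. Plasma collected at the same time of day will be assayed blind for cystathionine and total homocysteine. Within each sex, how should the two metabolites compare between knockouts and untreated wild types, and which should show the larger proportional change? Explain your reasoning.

The prediction follows from the enzyme's position in transsulfuration. Cystathionine beta-synthase condenses homocysteine with serine to form cystathionine, which gamma-lyase then cleaves to release cysteine. Without the lyase, cystathionine keeps forming but loses its main metabolic exit, leaving largely renal excretion. Starting from a low baseline, roughly a micromolar in plasma, it can rise enormously in proportional terms.

Homocysteine lies one step further back. Its disposal through transsulfuration becomes less effective as cystathionine accumulates, and any direct consumption by the lyase is lost. However, it starts from a higher baseline, roughly several micromolar, and can still be remethylated by methionine synthase and betaine-homocysteine methyltransferase. These routes should limit its rise without preventing it.

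Genotyping errors could place animals with functional enzyme among the knockouts and, if concentrated in one sex, create a false sex difference. Several of the ten animals would have to be misassigned to distort a group seriously, which is unlikely with an established assay. Such animals would also stand out through their nearly normal cystathionine, so the error could hardly pass unnoticed.

Standard chow supplies cysteine, which might seem capable of masking the defect. It does protect knockouts from cysteine deficiency, but dietary methionine continues to feed the blocked pathway, so the upstream metabolites should still accumulate.

In both males and females, knockouts should therefore have markedly higher cystathionine and total homocysteine than untreated wild types, with cystathionine showing the larger proportional increase. Rough expectations are many tens of times to a hundredfold or more for cystathionine, and severalfold to a few tens of times for homocysteine. Because remethylation and sulfur metabolism differ between the sexes, the homocysteine rise and the margin between the two metabolites need not match in males and females, which makes the within-sex comparison appropriate.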